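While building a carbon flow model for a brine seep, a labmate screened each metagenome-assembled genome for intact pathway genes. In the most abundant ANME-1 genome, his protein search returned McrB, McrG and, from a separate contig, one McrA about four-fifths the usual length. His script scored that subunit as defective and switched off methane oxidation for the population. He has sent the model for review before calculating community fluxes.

The search does not justify removing this reaction. Some ANME-1 have a roughly 1.4 kb mcrA in addition to the full-length gene in mcrBGA. When a contig ends within the latter, the leftover piece may never become a predicted protein, so his script would see only the short one.

He should return to the contigs and compare everything downstream of mcrG with complete ANME-1 McrA in all six frames, switching to nucleotide alignment if little remains. He should also see whether the short gene is internal to its contig and bracketed by XerC/XerD-type integrases.

Finding that context and a terminal fragment points to an assembly-interrupted operon plus an additional truncated gene. Alignment to the same reference positions, beyond assembler overlap, and reads across the junctions would strengthen the case. He should then retain methane oxidation as probable. If there is too little sequence to examine, he should run both scenarios.

Only assembled metagenomes support this arrangement so far, and long reads could verify it here. The short copy's unknown function is no evidence of impaired metabolism.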